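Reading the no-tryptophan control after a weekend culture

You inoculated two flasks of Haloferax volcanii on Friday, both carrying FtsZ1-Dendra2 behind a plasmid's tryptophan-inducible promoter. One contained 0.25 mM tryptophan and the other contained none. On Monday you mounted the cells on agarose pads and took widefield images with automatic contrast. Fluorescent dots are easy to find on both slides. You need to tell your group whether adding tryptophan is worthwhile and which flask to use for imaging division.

Likely cause: The promoter leaks in stationary phase, and automatic contrast conceals how different the dots are. Foci may be equally widespread in the two flasks, yet the uninduced ones are usually small, several to a cell and around ten times fainter. The lone bright focus typical of continuous induction is probably an inclusion body. Neither flask is ready for imaging division.

Check the brightness: Retake the images with one illumination and exposure setting that accommodates at least a tenfold difference without saturating. Display them on the same scale. The control may now look blank, so add a copy labelled as rescaled, with its maximum near a tenth of the induced maximum above background, and adjust as your measurements require.

Record the number, size and intensity of the dots as well as the fraction of cells containing them. Tally rings separately. Work out each cell's mean pixel value minus background, and compare both flasks with plasmid-free cells on a logarithmic plot.

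Check the persistence: Dilute each flask into fresh medium with its original tryptophan level, and image immediately and after 6, 12 and 18 hours. In the control, expect midcell rings at around 6 hours and loss of the dots by about 12. Faint rings can remain afterwards. Bright single foci that survive regrowth point to aggregation.

Remedy: Start from a tryptophan-free preculture, first confirming that trpA is on the plasmid or chromosome. Otherwise the tryptophan needed for growth will itself induce the fusion. Regrow for 12 to 18 hours for your baseline, and induce parallel flasks at dilution with doses between 0 and 0.25 mM. Cut the dose or duration if lasting bright foci appear.

Limits: This guidance draws on little beyond tagged FtsZ1, and the inclusion bodies have not been verified biochemically. Rely on your own intensity ratio and time course when they differ.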